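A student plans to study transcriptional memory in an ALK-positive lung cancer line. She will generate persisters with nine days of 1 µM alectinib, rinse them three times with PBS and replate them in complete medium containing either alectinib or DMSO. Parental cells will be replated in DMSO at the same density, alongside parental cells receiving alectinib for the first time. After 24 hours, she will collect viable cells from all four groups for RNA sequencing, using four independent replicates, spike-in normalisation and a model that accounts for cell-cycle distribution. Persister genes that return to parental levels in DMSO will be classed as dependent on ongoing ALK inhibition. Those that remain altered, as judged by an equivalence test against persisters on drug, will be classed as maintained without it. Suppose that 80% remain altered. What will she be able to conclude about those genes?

Moving cells into DMSO removes alectinib from the medium, but the student's classification requires that ALK has actually resumed signalling. To interpret the 80%, we need to ask what else could make withdrawn cells resemble cells still on drug.

Several explanations are already well controlled. Collecting viable cells limits the contribution of dying ones, spike-ins guard against global changes in RNA content, and matched density and the cell-cycle model reduce the chance that she is merely measuring crowding or arrest. The equivalence test also matters. Provided its margin is sensible, noisy genes will not count as unchanged simply because a difference failed to reach significance.

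Now consider where the drug goes. Alectinib is lipophilic and inhibits ALK at low nanomolar concentrations, and these cells have spent nine days in 1 µM. Brief PBS rinses remove free drug well, but are much less effective at extracting it from membranes and intracellular compartments. Replating in serum will help draw it out, yet a small retained fraction could keep ALK inhibited for much of the next day. Even after signalling returns, existing transcripts and regulatory proteins need time to turn over. A gene wholly dependent on ALK inhibition could therefore pass her test for maintenance.

Do the other groups resolve this? Newly treated parental cells show which genes respond quickly to drug, but say nothing about how quickly it leaves. Nor does the reverting 20% prove clearance, since those genes might respond to only a slight recovery in signalling. Residual inhibition is a substantial risk, although we cannot tell from these data whether it occurred.

She can conclude that these genes remain altered 24 hours after transfer to drug-free medium. She cannot yet conclude that they are maintained without ALK inhibition, and that limit holds however convincing the statistics are. To support the stronger claim, she should follow phosphorylated ALK relative to total ALK after washout, then collect RNA several days after it has recovered. Genes still altered at that point would be credible candidates for transcriptional memory.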